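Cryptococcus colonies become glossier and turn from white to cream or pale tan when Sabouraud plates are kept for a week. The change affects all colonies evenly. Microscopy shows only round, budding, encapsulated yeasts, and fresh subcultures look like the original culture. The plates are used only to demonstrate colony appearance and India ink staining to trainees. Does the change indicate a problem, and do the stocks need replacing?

No, this is normal aging, and the stocks don't need replacing. Cryptococcus colonies commonly become more mucoid and turn cream or tan as capsular material accumulates and the culture matures. The even change, uniform microscopy and normal subcultures all support a pure culture.

For teaching, subculture two or three days ahead and show that plate beside a week-old one, so trainees recognize both appearances. Capsules can be modest on Sabouraud agar, so try both plates with India ink and use the better one.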